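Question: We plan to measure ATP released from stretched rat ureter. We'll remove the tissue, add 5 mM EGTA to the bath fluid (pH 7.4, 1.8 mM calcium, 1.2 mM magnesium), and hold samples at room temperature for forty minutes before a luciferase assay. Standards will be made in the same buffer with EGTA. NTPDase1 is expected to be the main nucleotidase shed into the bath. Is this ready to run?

Best answer: Most people would ask whether EGTA affects luciferase, but your matched standards cover that.

My concern is that you are withdrawing one cofactor from a mixture of enzymes and expecting them all to slow down. Members of a mixture can have different requirements, so one reaction may stall while another accelerates, whatever the best-known member does alone. Your samples will spend forty minutes with whatever the ureter sheds, and EGTA leaves most of the magnesium free. If ATP keeps disappearing, you will underestimate release.

With enzymes released from mouse bladder lamina propria, removing calcium with EGTA while keeping magnesium can speed ATP hydrolysis and block ADP hydrolysis, so ADP accumulates. The mechanism is unproven and other labs' results are mixed, so for ureter this is only a suspicion.

Test it first. Wash concentrated, tissue-free bath fluid into buffer with both ions, magnesium plus 5 mM EGTA, or EGTA plus 5 mM EDTA with neither ion. Give each 2 µM etheno-ATP and, separately, etheno-ADP, and follow them by fluorescence HPLC at your holding temperature. Adopt a holding buffer only if ATP survives the full forty minutes in it.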